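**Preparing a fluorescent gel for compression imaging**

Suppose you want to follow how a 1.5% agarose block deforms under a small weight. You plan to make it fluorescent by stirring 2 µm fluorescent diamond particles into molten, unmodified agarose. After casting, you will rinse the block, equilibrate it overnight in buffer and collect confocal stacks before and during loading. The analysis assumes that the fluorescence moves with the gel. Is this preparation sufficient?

The ordinary rinse and equilibration are sufficient. The deciding consideration is where the light comes from.

Extra care is needed when agarose is labeled by reaction with a soluble dye. Unbound dye can remain after washing, in the case of FAM even after weeks in occasionally changed water, so some apparently anchored fluorescence still moves. Such gels are checked by bleaching a spot and watching for recovery. If they fail, non-crosslinked agarose with a solvent-stable label is dissolved in DMSO, precipitated with acetone and soaked in acetone overnight.

This block has never met a soluble dye. Diamond particles fluoresce because of defects inside the crystal, and particles 2 µm across are much larger than the pores of a 1.5% gel. There is no leftover labeling reagent for a solvent to remove.

Rinse loose particles off the surface, equilibrate the block and keep it submerged during imaging. Then collect the unloaded and loaded stacks, match the particles between them, and read their displacements as deformation of the gel.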